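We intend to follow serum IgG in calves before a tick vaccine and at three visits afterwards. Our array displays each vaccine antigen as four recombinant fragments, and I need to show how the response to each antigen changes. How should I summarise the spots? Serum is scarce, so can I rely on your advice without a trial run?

Most people would take the brightest spot, but a fragment that stays high and on top hides changes in the others, and averaging dilutes them. That is arithmetic and needs no trial. Whether your calves will show this pattern is unknown. It occurs with pneumococcal ZmpB in infants but isn't established for vaccine time courses.

Your main dataset provides the check without extra serum. Plot each fragment's normalised log signal over time. Use either score for parallel curves, and if the brightest stays level while others move, report it and them separately.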